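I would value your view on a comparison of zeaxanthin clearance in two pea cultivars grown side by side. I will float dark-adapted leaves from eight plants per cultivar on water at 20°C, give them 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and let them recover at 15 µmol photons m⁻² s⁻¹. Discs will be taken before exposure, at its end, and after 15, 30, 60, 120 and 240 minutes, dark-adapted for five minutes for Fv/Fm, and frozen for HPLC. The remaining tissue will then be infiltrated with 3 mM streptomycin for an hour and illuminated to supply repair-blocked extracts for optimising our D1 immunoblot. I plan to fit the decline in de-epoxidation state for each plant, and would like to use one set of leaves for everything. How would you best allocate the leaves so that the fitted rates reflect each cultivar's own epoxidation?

Sharing leaves is a problem only if one use changes the tissue before another is measured. Streptomycin inhibits chloroplast translation, and blocking D1 repair could deepen photoinhibition and disturb pigment recovery. In your sequence, though, it arrives after the 240-minute disc has been frozen. Every sample contributing to the fit has floated only on water, so neither the drug nor the infiltration can affect your rates. The leftover tissue will have a history of light stress, but that hardly matters for optimising a blot.

The five minutes of darkness before freezing do allow some further epoxidation. Because every disc gets the same interval, this acts mostly as a small shift along the time axis, which changes the amplitude of an exponential decline much more than its rate constant. Could fresh zeaxanthin formation disguise the clearance? At 15 µmol photons m⁻² s⁻¹, the lumen should be too weakly acidified to sustain much de-epoxidase activity, so the decline should chiefly reflect epoxidation. The cultivars may reach different starting levels, but fitting each plant's amplitude accommodates that, and your pre-exposure disc helps define the baseline.

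Repeated punching wounds a leaf, and pea leaflets offer limited area for seven discs. Much of the injury stays near the cut, however, and both cultivars receive the same handling. Using a different leaf for each time would add variation in age and light history to every curve. High light may also slow the epoxidase itself, but any cultivar difference in that response belongs to the recovery you are measuring, and Fv/Fm will help you interpret it.

I would go ahead with one set, as you propose. Take a fully expanded leaf from the same node on each plant, spread the seven discs across its leaflets, and give the remainder to the immunoblot. Fit one rate per plant and compare the eight values per cultivar. I am confident that a separate set would gain you nothing, and reasonably confident that the rates will represent each cultivar's epoxidation after this light treatment.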